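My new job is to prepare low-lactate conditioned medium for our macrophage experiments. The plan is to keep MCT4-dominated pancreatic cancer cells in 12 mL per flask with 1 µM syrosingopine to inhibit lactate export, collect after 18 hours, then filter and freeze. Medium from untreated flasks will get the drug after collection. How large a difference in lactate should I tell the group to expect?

We're relying on a partly closed outlet to hold back something that is continuously made. That works only until enough has gathered upstream to drive it out at the former rate, unless the accumulation shuts down its manufacture.

This dose should roughly halve permeability, but pancreatic glycolysis can tolerate a good deal of lactate, and the cells can store very little of 18 hours' production. I should warn everyone that the two media may be nearly identical. Otherwise, equal macrophage responses would be taken to show that lactate doesn't matter. Reports are mixed, with some other cancer lines staying suppressed, so I need a pilot.

I'll match density, volume and starting pH, buffer strongly, and assay lactate early and at intervals up to harvest. Alongside, I'll track intracellular pH with calibrated cSNARF1 and derive permeability from the pH rise after washing out 30 mM lactate, allowing for buffering and the loaded gradient. If permeability falls but the late slopes match, this treatment won't give us low-lactate medium. If output falls along with intracellular pH, I'll vary medium pH without drug to see whether acidity alone explains it before describing the cultures as export-limited.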